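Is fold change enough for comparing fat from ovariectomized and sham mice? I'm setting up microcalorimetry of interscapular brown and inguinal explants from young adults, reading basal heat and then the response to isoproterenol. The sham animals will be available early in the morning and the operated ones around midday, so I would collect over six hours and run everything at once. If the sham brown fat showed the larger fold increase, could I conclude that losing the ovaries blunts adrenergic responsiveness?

You could end up crediting the ovaries with a difference made by the ice bucket, assuming that is where your morning samples would wait. Six hours on ice depresses basal heat in mouse brown and inguinal fat. Even in BIOPS mitochondrial buffer, brown fat gives up about half its baseline while remaining strongly responsive to isoproterenol. Dividing by that smaller baseline inflates the sham fold change, and the healthy-looking response gives you no warning.

Keeping the tissue warm largely preserves both baselines and the brown fat response. As you dissect, weigh pieces (4–22 mg brown, 40–175 mg inguinal) and drop them directly into high-glucose DMEM with GlutaMAX, HEPES and 1% BSA at 37 °C. Load them together in DMEM with medium-only blanks, then wait 30 minutes for equilibration and 15 for stabilization before recording.

For your comparison, hold both groups at 37 °C, load within six hours of the first dissection, and base the conclusion on blank-corrected basal and stimulated heat per gram, depot by depot.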